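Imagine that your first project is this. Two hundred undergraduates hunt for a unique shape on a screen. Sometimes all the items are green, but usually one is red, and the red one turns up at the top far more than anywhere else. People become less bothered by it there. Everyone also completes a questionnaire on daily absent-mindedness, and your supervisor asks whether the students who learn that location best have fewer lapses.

You'll be tempted to subtract red-at-top time from red-elsewhere time, call that suppression, and correlate away. But think of someone who barely notices red. How much could she save? Almost nothing, however well she learns. Her distractible friend can save plenty. Your score partly measures capture.

So hold on to those all-green trials. Red-elsewhere minus all-green gives you capture, C. Call suppression S and the questionnaire Y, and use mean times from correct responses.

Begin by asking how reliable each measure is. Make thousands of random half-splits, within conditions for the search task, and correct the average correlation with 2r/(1+r).

Now draw odd-trial scores against even-trial scores, and one session against another if you have two. You may see a shapeless cloud with a few distant points. Those points can provide most of your reliability. Identify them using the minimum covariance determinant and a threshold chosen in advance, say a squared distance above 13.8. They might be truly unusual people, so show reliability both ways.

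Next, notice that S and C contain the same red-elsewhere mean, and therefore the same noise. Give each its own portion of those trials, or fit the three conditions hierarchically with correlated participant effects.

Here comes the central test. Does the association remain when capture is held constant? Take rSY minus rSC times rCY, and divide that difference by √[(1 − rSC²)(1 − rCY²)]. Report it alongside the raw correlation, with intervals. Ideally, include Y in the hierarchical model and calculate this on every posterior draw, since noisy capture scores adjust incompletely. Then repeat without your outliers.

You may talk about learning only if the association survives both challenges. If adjustment removes it, you can't separate learning from distractibility. And if you find nothing? Your expected correlation is capped at the square root of the product of the reliabilities of S and Y, which might be almost zero. Our knowledge here comes chiefly from one colour task with one frequent location, so always run these checks on your own data.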